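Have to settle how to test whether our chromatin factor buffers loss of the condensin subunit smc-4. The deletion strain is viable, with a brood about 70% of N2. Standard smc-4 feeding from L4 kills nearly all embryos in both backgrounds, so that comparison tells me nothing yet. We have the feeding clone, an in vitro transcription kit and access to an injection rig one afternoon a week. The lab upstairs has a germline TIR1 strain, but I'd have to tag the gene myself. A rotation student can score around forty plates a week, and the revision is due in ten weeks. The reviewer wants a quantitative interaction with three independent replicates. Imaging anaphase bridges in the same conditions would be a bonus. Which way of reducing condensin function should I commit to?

Commit to feeding, titrated down to a partial knockdown. You already know the clone works, and it supplies enough mothers for both counts and imaging. Tagging, validating and crossing a degron could consume most of your ten weeks.

- In weeks 1 and 2, mix OD-matched smc-4 and empty-vector cultures at 100, 50, 25, 10, 5 and 0% smc-4. Two strains with three plates per dose makes 36 plates. Use 1 mM IPTG at 20°C, then refine around the dose giving 20 to 40% embryonic lethality in N2.
- In weeks 3 to 6, run three replicates from separate cultures on separate days. Both strains on vector and two doses, with six single mothers each, again makes 36 plates. Feed L4s for 24 hours, transfer to matching plates for a fixed 12 hour lay, and count larvae and dead eggs blind 24 to 36 hours later.
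- In weeks 7 and 8, image bridges under the same conditions, leaving two weeks spare. DAPI on fixed embryos needs no new strain, but start crossing in a histone marker now if you want movies.

Analyze the fraction hatching, so the smaller brood doesn't masquerade as an interaction. Without an interaction, survival relative to each strain's own vector control should be equal. Report the departure from that multiplicative expectation with a confidence interval, accounting for variation among mothers and replicates.

Chromatin mutants can alter RNAi efficiency, so also compare smc-4 depletion by qPCR and titrate an unrelated embryonic lethal clone in both strains.

If dilution jumps from no effect to complete lethality, switch by week 3 to undiluted bacteria and shorter exposures, collecting successive lays between about 8 and 24 hours. Injection is a poorer fallback because it tends to give strong depletion and you have only one session a week. The degron is worth building only if the reviewer insists on an RNAi-independent test.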